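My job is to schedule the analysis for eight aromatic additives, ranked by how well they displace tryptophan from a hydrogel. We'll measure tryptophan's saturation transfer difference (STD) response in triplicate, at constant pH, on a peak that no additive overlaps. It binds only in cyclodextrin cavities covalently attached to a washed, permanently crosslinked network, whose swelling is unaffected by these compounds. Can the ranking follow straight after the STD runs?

Crowded aromatic spectra would be the obvious worry, but our peak is clear of overlap. What makes me pause is inferring displacement inside a gel. When fibres form reversibly from dissolved molecules, their sites aren't fixed in number. An additive can join and stiffen them while lowering gelator STD, probably by slowing release, and so pass for a competitor.

That requires a network able to recruit building blocks from solution, and ours has none to recruit. Its cavities were fixed at synthesis, and tryptophan is only a guest. No additive can make more host, so the ordinary competition reading holds.

I'll book the triplicates with an additive-free reference, keep gel, tryptophan and additive amounts equal across the test samples, and rank the eight by the drop in tryptophan STD as soon as the runs finish.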